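An address on a protein does not ensure its delivery, because the transport system must also be able to handle that cargo under those conditions. Plant biologists meet this in isolated leaf cells. Kept dark, the cells can import a protein into the chloroplast yet fail to pass it to the internal membranes, probably because that step draws on a proton gradient built up in light. The address is sound throughout, so improving it would be an odd first move.

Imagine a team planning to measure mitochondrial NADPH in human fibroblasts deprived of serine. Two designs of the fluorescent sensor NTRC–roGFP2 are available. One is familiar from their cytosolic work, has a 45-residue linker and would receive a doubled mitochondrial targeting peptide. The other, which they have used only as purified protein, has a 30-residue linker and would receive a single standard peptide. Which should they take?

Familiarity and a more emphatic address favour the first, but neither shows that the protein will get inside. Mitochondrial entry is the vulnerable step here, as membrane insertion is in the leaf. A sensor left outside would glow convincingly while reporting on the cytosol, and could hide a mitochondrial shortage.

The leaf cells need different conditions, whereas this sensor needs different construction, something no analogy could reveal. With an ordinary targeting peptide, the 45-residue form stays cytosolic and the 30-residue form accumulates in mitochondria. Their NADPH responses are essentially the same. The cause is unknown, and rescue by a stronger peptide is untested.

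The team should take the second design, with the standard peptide from cytochrome c oxidase subunit 8. Before withdrawing serine, they should confirm that it overlaps a mitochondrial marker and responds when NADPH supply changes.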